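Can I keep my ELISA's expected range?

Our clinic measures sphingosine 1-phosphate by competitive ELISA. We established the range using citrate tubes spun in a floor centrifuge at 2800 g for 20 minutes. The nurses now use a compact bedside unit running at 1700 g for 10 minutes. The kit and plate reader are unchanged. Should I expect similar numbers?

S1P in citrate plasma can fall and then climb as centrifugation intensifies, whichever assay follows. Platelets can largely disappear at 1000–2000 g for 10 minutes, whereas 2000 g upward for 20 minutes can add a little S1P, perhaps from squeezed red cells.

Count platelets from both machines first, because removal differs among labs and nobody knows why. If both clear them, expect slightly lower bedside values. Platelet-rich plasma could instead read much higher. Not every lab sees the climb, so run divided draws through both machines before reusing your range.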